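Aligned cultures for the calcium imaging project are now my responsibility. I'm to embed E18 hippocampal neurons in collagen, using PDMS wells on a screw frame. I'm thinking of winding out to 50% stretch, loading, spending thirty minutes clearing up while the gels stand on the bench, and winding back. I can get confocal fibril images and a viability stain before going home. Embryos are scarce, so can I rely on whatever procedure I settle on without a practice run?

I can drop the thirty-minute stand without testing it. At this stretch it leaves few of these neurons alive on day 3, though most stain as live at two hours. There is no precise figure for the loss, but I don't need one to avoid it. Winding back late also buckles fibrils and wrinkles the gel.

I can also rely on release into partly liquid collagen, at about five minutes, to align fibrils and neurites and keep the cells alive. The deaths might come from stress passed through a set gel or from time without medium. That is undecided, but a brief hold cuts down both.

What I can't take on trust is how fast our collagen gels. My steps will be these.

1. I'll treat wells 0.35 mm deep, in 1 mm PDMS, with 2 mg/ml dopamine hydrochloride in 10 mM Tris, pH 8.5, for two hours, then rinse and dry them.
2. I'll stretch by 40%, across the direction I want the fibrils to take. Alignment plateaus near 30%, so that is enough.
3. I'll load 2–4 million cells/ml in ice-cold, neutralized collagen at 2.5 mg/ml.
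4. I'll wind back after about five minutes at room temperature.
5. I'll add medium after a further 30 minutes at 37 °C.

To check the timing, I'll image labelled fibrils immediately before winding back and after setting. An empty first image means too soon, and long fibrils that end up buckled mean too late. If I must shift the time, I'll begin with the earliest one that aligns well, since survival after holds between five and 30 minutes isn't established.

The evening stain won't prove survival either. That takes live/dead and metabolic assays on day 3, beside an unstretched gel held only five minutes. A control left standing for ages could hide a loss.

I'll adopt the short hold now, and build the fibril and day 3 checks into my first casting.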